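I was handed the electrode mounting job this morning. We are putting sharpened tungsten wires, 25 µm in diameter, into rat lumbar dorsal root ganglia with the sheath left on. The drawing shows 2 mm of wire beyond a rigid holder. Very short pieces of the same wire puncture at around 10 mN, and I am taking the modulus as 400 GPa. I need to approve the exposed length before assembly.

My buckling load is π²EI/(KL)², with I = πd⁴/64. Assuming a pinned tip (K = 0.7) gives 39 mN, which looks comfortable. But what would pin it? The point can skid over that rounded sheath, and the ganglion itself can shift.

I need the fixed-free value, K = 2, as my baseline. That cuts capacity eightfold to 4.7 mN, below puncture force. Breaking even requires shortening to just under 1.4 mm, with any margin coming on top. I'll specify 0.9 mm, giving 23 mN, and film insertions into fresh ganglia, since evidence for this rule is limited.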